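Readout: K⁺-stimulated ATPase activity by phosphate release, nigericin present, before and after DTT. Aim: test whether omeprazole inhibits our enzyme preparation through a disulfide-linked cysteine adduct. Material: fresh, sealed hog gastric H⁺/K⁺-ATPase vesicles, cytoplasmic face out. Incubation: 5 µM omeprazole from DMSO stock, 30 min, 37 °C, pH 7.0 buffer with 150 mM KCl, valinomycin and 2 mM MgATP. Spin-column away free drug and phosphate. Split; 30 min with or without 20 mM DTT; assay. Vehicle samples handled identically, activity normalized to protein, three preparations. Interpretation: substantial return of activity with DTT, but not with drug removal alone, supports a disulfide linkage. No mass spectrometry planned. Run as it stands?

Omeprazole needs acid activation, so the pH 7.0 incubation is the first point to examine. The vesicles are sealed, with their ATP sites facing outward, and KCl with valinomycin supplies the luminal K⁺ needed for pumping. Their tiny internal volume should acidify within minutes, concentrating and activating the drug beside the luminal cysteines.

Supply is the next concern. At an illustrative 50 µg/mL of protein, the pump is present at a few tenths of a micromolar, well below 5 µM drug. Even a brisk 100 µmol/mg/h would take about 24 minutes to consume the ATP, and inhibition would slow that consumption. A denser suspension would shorten the window, but adducts already formed would persist after the gradient decayed.

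Reversal requires the reductant to reach the luminal face. DTT is small and largely uncharged near neutral pH, so it can cross the membrane, and 20 mM for 30 minutes is a large excess. Any parent drug escaping the spin column should cause little new inhibition during the assay, because nigericin collapses the pH gradient. Nigericin also supplies luminal K⁺, so differences in vesicle leakiness should not masquerade as recovery.

DTT might revive oxidized enzyme independently of the drug, or disturb phosphate detection, but the identically treated vehicle samples would expose both effects. Protein normalization covers column losses, and the arm without DTT measures dissociation or spontaneous recovery over the same period.

Finally, selective rescue by a reductant is chemical evidence for a disulfide, although it does not identify the cysteine. Since the proposed interpretation claims only support for that linkage, mass spectrometry is unnecessary. The experiment should be run as it stands.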